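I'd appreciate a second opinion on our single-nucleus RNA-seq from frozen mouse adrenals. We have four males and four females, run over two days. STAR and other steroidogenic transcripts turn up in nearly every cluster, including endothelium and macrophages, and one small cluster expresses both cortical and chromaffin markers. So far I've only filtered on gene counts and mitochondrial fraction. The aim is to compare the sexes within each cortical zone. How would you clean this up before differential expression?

This is most likely ambient RNA from lysed cortical cells, plus some cortex and medulla doublets. It matters because the background carries each animal's sex differences, which can then appear in every cluster.

Go back to the unfiltered matrices and run CellBender on each library, starting with a false positive rate of 0.01. SoupX is a good alternative without a GPU. Check that Star and Cyp11b1 fall sharply in endothelium and macrophages but persist in cortex, and that Th and Chga retreat to the medulla. Then run scDblFinder per library and revisit QC, dropping nuclei with low intronic fractions. Avoid a tight universal mitochondrial cutoff, since cortical cells are rich in mitochondria.

The mixed cluster is probably doublets if it has high counts, high doublet scores and no markers of its own. Low counts and few intronic reads suggest debris. Remove it in either case, and only pursue it if it survives cleanup across animals and you can confirm coexpression by RNAscope.

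Recluster the cortex, using integration only to help assign labels. Use Cyp11b2 and Dab2 for glomerulosa, Cyp11b1 and Akr1b7 for fasciculata, and Akr1c18 and Pik3c2g for the X-zone. Keep the X-zone separate, because it regresses at puberty in males but persists in virgin females and could masquerade as a fasciculata sex difference.

Sum corrected counts per mouse and zone, aiming for at least 30 to 50 nuclei each, and use edgeR or DESeq2 with day and sex in the design. Check first that both sexes were run on both days. If each sex had its own day, no correction can separate the effects, and you'll need a balanced batch or independent validation.

Finally, confirm identities with Xist and Ddx3y, and repeat the analysis on uncorrected counts. Be wary of hits that depend on the correction, or that are abundant in empty droplets and shift equally in unrelated cell types.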